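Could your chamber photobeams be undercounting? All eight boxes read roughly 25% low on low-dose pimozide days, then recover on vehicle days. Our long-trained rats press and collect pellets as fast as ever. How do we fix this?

The beams are very probably counting correctly, and your rats are moving less. Pimozide blocks D2 receptors, and low doses can reduce spontaneous activity while sparing well-practised pressing and pellet collection. A hardware fault would hardly affect all eight boxes only on drug days.

To confirm it, film a few rats on one pimozide day and one vehicle day, and have someone blind to treatment score chamber crossings against the beam log. If you have timestamps, split the existing counts by task period too. I'd expect the missing counts to come mainly from wandering between trials or bouts of pressing.

If the video shows crossings that weren't logged, check whether drug days use a different program or session length, then pass a rod through each beam twenty times with that program running and compare the count.

Otherwise there is nothing to fix, and I wouldn't rescale the data. Report the reduced activity as a drug effect alongside the unchanged response rates and collection latencies, which argue against gross motor impairment. If you were hoping to detect a motivational effect, try a progressive ratio or a choice between pressing for pellets and free chow before increasing the dose.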